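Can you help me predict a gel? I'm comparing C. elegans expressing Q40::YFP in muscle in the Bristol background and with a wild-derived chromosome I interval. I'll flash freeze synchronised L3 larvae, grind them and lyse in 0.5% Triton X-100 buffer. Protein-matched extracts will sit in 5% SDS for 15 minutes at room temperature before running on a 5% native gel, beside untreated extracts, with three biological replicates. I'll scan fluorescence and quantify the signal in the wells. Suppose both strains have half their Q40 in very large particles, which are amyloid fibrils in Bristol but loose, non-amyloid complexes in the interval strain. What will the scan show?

Let's picture a misleading scan in which both strains keep bright wells after SDS, although loading and untreated lanes look fine. We would call both amyloid, and the step those controls couldn't check is whether SDS actually dissolved ordinary complexes.

Is 15 minutes without heat too gentle? For that to mislead us, much of the loose material would have to survive 5% SDS, a large excess over the protein and the Triton. Some tightly folded assemblies resist cold SDS, but loose complexes generally come apart within minutes, while polyglutamine fibrils withstand much harsher treatment. The conditions should separate these two well.

We could also be misled if SDS extinguished YFP, emptying the wells of signal without dissolving anything. However, the folded YFP barrel generally stays fluorescent in unheated SDS at neutral to mildly alkaline pH. We would need heat or acid to lose most of it, and any modest dimming would affect both strains.

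So we expect the untreated lanes to look alike, with roughly half the fluorescence in the wells and the rest running into the gel. After SDS, Bristol should keep most of its well signal, still approaching half of the lane total. The interval strain's wells should fall to near background, with the released Q40::YFP joining the fast-running material and roughly doubling it. That band may shift in both strains because SDS changes its mobility. The treated-to-untreated well ratio should be near one for Bristol and near zero for the interval strain, reflecting their different detergent resistance.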